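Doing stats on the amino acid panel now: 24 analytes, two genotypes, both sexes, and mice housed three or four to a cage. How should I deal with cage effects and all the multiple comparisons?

I'd fit one linear mixed model per analyte, with cage as a random intercept, and control the false discovery rate across the panel.

1. Log transform the concentrations. In R, use lmerTest with log(conc) ~ genotype * sex + (1 | cage), adding assay batch if relevant. Give every cage a unique ID and check the residual plots.
2. Use Kenward-Roger degrees of freedom, which behave well with few cages. Singular fits usually just mean that cage variance was estimated at zero, so keep the same model.
3. Make genotype averaged over sex your primary contrast, using emmeans, and apply Benjamini-Hochberg at 5% to those 24 p values. Correct the sex and interaction tests as separate families.
4. Report fold changes with 95% confidence intervals, adjusted p values, and numbers of both mice and cages. Claim a sex-specific effect only when the interaction supports it.

If genotypes share cages, you get efficient comparisons within cages. If they are housed separately, cage is effectively your replicate, and analyzing cage means is a simple, sound alternative. With only one cage per genotype and sex combination, you cannot separate cage from group effects.

For a few analytes specified in advance, Holm correction gives stricter confirmatory tests. Before fitting anything, color a PCA plot by cage and bleed day to spot handling effects.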